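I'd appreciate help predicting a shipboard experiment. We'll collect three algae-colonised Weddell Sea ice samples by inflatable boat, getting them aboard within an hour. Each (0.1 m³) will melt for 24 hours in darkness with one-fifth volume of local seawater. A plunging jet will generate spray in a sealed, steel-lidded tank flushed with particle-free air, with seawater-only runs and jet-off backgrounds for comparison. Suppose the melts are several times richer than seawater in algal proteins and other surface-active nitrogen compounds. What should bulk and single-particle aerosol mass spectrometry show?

Bubbles from the plunging jet collect surface-active material as they rise and eject it when they burst, especially into submicron droplets. Melts several times richer in proteins and related compounds should therefore yield spray with more organic nitrogen relative to salt. The increase need not be proportional, because bubble surfaces can saturate and the melts' lower salinity also raises the organic-to-salt ratio.

Could exhaust or equipment residues imitate this? They would have to enter the melts preferentially and rival the algal material in roughly 100 litres of colonised ice. An hour's transport exposes mainly the outer surfaces, and the sealed, flushed tank excludes ship air, with jet-off backgrounds revealing any leak. Tank residues would also appear in the seawater runs. Moreover, fuel and oil give mainly hydrocarbon fragments, and soot gives carbon clusters, neither of which resembles protein. Contamination is therefore very unlikely to change the comparison.

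Bulk spectra should show a higher organic fraction and stronger nitrogen-containing fragments, such as CH4N+ at m/z 30, in melt spray than in seawater spray, with very little signal when the jet is off. Single-particle spectra should show a larger share of particles carrying CN− and CNO− at m/z 26 and 42, often mixed with sea salt. Both methods should show spray clearly enriched in organic nitrogen from the ice community.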